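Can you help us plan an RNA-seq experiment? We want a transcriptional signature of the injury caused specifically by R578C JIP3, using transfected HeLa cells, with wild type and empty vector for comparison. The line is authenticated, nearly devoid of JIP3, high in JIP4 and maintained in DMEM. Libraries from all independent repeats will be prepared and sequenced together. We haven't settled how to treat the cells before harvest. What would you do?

Sequencing batch effects would normally head the list, but processing the libraries together deals with those.

Your signature will be a subtraction, and its reference is a normal protein added on top of a working relative. Such a reference may itself be sick, probably because the cell gets more of their common activity than it can bear. Whatever injury the two samples share then cancels out.

In HeLa, with its JIP4, wild-type JIP3 causes apoptosis just as R578C does. Stress and death genes could vanish from your contrast, making the mutation seem to do very little.

You need to take the paralog away to see the variant's toxic gain against a healthy reference. Prepare each of your three plasmid groups with control siRNA and with JIP4 siRNA. Use 7.5 nM for 24 hours, then plasmid at 1 µg/mL overnight, then 24 hours of recovery. Keep both vector groups, since losing JIP4 may alter transcription by itself.

The evidence here concerns cell death and is limited, so check sister wells for depletion, equal JIP3 expression and caspase activity before making libraries. Sequence all six groups when knockdown has removed wild-type toxicity and left that of R578C, and draw your signature from variant versus wild type in the depleted cells.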